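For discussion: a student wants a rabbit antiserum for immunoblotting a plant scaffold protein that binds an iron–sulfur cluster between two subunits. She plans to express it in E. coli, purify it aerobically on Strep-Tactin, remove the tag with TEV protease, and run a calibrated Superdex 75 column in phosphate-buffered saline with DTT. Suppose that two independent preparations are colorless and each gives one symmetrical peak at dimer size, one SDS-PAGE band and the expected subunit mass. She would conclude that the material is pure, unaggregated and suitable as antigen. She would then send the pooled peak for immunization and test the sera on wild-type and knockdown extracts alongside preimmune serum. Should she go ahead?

The missing color deserves a look first. Iron–sulfur clusters absorb at very roughly 10,000 per molar per centimeter in the visible, so 50 µM loaded dimer would have an absorbance near 0.5 and look brownish, whereas a dilute fraction might look clear. After aerobic purification, we probably have mostly cluster-free protein. That need not conflict with a dimer-sized peak, since protein contacts can hold subunits together without the cluster, and an elongated monomer can also elute early.

Would either possibility matter for this use? An immunoblot presents denatured protein that has lost its cluster and its partner. We need antibodies against stretches of sequence, and those are present either way. Her conclusion claims only purity, lack of aggregation and suitability as antigen. Large aggregates would run near the void volume, away from a peak within the column's calibrated range, and DTT makes disulfide-linked material unlikely.

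We can then ask what else reaches the rabbit. TEV protease, at about 27 kDa, could elute near a small dimer, but a typical digest contains only about 1 to 2 percent by mass, and the single band argues against much more. Traces of protease or bacterial protein may raise antibodies, but these are unlikely to produce a plant band of the right size that also weakens on knockdown. The cleaved tag is only a few kilodaltons and should separate readily. Assuming about 1 mM DTT, a half-milliliter dose carries roughly 80 µg, which is negligible for a rabbit.

Cross-reaction with related plant proteins remains possible, as does a weak immune response. Neither would be cured by restoring the cluster, and her comparison of wild-type and knockdown extracts alongside preimmune serum is suited to revealing them.

I am fairly confident that the risk of this material being unsuitable for raising a blotting antiserum is low. She should go ahead as planned.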